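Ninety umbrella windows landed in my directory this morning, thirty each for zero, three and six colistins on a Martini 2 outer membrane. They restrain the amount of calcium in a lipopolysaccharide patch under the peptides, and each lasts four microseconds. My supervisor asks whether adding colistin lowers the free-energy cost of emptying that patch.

Most people would check histogram overlap and overlay the profiles. That misses freezing of the calcium-starved headgroup region, which starts at gentler depletion with colistin and may flip the answer.

From the fourth microsecond of all ninety windows, I'll compute phosphate root mean square fluctuations and averaged maps of calcium, core and interfacial water. Falling fluctuations with pinpoint water density, judged against the unbiased bare membrane, will rule a window out. I'll compare loadings wherever all three still move. Freezing isn't a proven artifact, so I'll verify the direction in atomistic runs.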